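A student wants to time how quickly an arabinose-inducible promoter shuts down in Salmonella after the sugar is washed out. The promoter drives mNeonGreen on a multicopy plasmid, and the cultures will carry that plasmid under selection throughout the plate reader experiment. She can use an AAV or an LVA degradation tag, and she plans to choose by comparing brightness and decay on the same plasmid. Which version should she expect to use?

A reporter's signal reflects the balance between production and removal. In a simple model, dF/dt = p − (k + μ)F, where F is fluorescence per cell, p is production of fluorescent protein, k is degradation and μ is growth rate. The steady signal is p/(k + μ), and after shutoff it halves in ln(2)/(k + μ). Faster removal therefore buys time resolution at the cost of brightness.

A comparison of tags is a safe guide when the final experiment preserves these terms. Moving to one chromosomal copy changes production, and in at least one Salmonella strain it leaves AAV and LVA reporters below plate reader detection. That move would call for starting with the slower ASV tag.

Here the comparison and the experiment use the same multicopy plasmid, so choosing by plasmid performance is right. Both tags leave measurable signal on plasmids. On mNeonGreen, LVA is no faster than AAV and roughly doubles cell-to-cell variation relative to untagged protein. Her planned comparison also covers the differences seen between labs. She should run it as intended and, unless it shows otherwise, use AAV.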